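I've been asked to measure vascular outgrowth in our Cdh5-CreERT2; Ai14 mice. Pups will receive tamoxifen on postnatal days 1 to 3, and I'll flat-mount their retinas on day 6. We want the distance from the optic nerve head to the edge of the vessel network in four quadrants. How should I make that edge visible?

The obvious choice is tdTomato, which means letting one label define a vessel. That goes wrong when a tissue contains similar-looking, labeled structures that the original validation never covered. The placenta does. After an E10.5 pulse, this driver marks sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, sparing MCT4-positive layer II, so at E12.5 both maternal spaces and fetal vessels have red borders.

But I'm working in neonatal retina, a standard tissue for this driver, where its labeling of the endothelial network is well established. I'm not extending the marker into new territory, and the connected red plexus is the vasculature.

I'll use the native fluorescence, tile each flat mount, measure from the nerve head to the red front in each quadrant, and average the four distances.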